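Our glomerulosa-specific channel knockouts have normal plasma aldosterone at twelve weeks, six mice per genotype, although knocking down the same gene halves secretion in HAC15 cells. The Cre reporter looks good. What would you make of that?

I'd suspect compensation. In a mouse, renin can rise until aldosterone returns to normal, and HAC15 cells have no such feedback. Measure plasma renin and potassium, since normal aldosterone with higher renin would suggest that the gland needs extra drive. Six mice per genotype could also miss a moderate difference in such a variable hormone. Analyze the sexes separately, since a glomerulosa knockout can lower aldosterone in females alone.

Confirm loss of the channel in the glomerulosa by in situ hybridization against the deleted exon or a validated antibody, because the reporter only proves recombination at its own locus. Then challenge the mice with a week of low sodium, measuring 24-hour urinary aldosterone, or stimulate slices with potassium and angiotensin II to remove systemic feedback. Include females and check that control slices respond, as male tissue may be less sensitive to potassium.

If those are normal too, consider channel redundancy or a species difference, and verify the HAC15 result with an independent knockdown or rescue.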